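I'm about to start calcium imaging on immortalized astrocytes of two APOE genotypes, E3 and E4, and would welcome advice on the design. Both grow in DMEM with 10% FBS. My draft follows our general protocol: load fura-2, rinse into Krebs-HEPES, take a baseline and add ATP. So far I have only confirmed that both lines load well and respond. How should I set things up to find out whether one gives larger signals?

Add 10% FBS to your Krebs-HEPES, and make up the ATP in that same mixture. Without serum, E3 responses can climb to E4 levels in just two to five minutes, so your draft could turn a difference of roughly two and a half times into a tie. You cannot reliably work faster than that, and B27 is no substitute.

After loading, rinse three times with the supplemented buffer at pH 7.4 and rest the cells in it for 25 minutes. Take your baseline at 37°C, apply 100 µM ATP, and measure the rise in background-corrected F340/F380.

For each genotype, include two further groups. One spends five minutes in plain buffer and is stimulated there. The other gets those five minutes and then five more back in serum. Run all groups on three or more passages with one FBS lot, and test whether the genotype effect depends on the bath.

Expect E3 to rise and fall back while E4 holds steady. That expectation rests on just one pair of lines, so check it with these groups and again with a different lot.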